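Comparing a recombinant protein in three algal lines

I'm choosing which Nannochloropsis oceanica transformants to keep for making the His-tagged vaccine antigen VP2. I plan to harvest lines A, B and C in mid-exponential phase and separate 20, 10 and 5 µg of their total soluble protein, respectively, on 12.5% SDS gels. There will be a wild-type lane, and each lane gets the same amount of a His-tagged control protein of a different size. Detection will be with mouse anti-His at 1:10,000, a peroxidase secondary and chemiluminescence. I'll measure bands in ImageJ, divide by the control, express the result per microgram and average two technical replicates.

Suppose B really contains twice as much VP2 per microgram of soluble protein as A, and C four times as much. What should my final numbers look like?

If A contains x units of VP2 per microgram, the three lanes receive 20 × x, 10 × 2x and 5 × 4x, which is 20x in every case. Chemiluminescence need not be proportional to antigen, but equal amounts sit at the same point on the response curve, so this hardly matters for unclipped bands.

Densitometry works most simply with purified protein, where nothing else competes for the membrane or binds the antibody. Algal extract supplies a background that varies fourfold across these lanes, and a control of a different size would miss local interference, such as the Rubisco large subunit running near VP2. However, that protein would have to approach the membrane's local capacity to distort the comparison substantially. At 5–20 µg of Nannochloropsis extract, which is much less dominated by Rubisco than leaf extract, a large effect is unlikely. The wild-type lane will reveal any native anti-His band.

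The three VP2 bands should therefore look about equally intense and give the same VP2-to-control ratio, r. The final values will be r/20, r/10 and r/5 per microgram, or approximately 1:2:4 for A, B and C, making C the best producer per unit of soluble protein.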